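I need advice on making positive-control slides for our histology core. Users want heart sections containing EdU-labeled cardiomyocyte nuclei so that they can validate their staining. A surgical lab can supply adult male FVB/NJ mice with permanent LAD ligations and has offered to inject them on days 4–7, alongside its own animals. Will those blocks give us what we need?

Ask for days 12–15 instead, with 200 µg EdU intraperitoneally daily and collection on day 17. Cardiomyocyte DNA synthesis crests about then. The offered schedule yields around a tenth as many positives or fewer, so correctly stained slides could look like failures.

Even well-timed blocks will have label in only about one border cardiomyocyte nucleus in 200, and one in 50 within the infarct, so direct users to surviving muscle inside the scar. The timing is not firmly established, so check one block with a nuclear cardiomyocyte marker before banking more.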